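**Can a strong signal come from the wrong substance?**

Dipicolinic acid in bacterial spores is often estimated from the ultraviolet absorbance of a boiled extract. Mutants with almost none can still read high, because unidentified material absorbs there too. A buffer blank misses this, as it misses any background belonging to the specimen itself.

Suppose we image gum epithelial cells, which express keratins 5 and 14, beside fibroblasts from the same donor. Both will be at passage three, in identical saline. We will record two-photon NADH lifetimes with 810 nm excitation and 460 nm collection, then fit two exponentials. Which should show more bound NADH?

Again, unlike specimens share one unselective readout, so differences in background become differences in "target".

| Role | Spores | Gum cells |
|---|---|---|
| Target | Dipicolinic acid | Bound NADH |
| Mimic | Unidentified absorber | Keratin, about 1.5 ns |
| False conclusion | Normal content | Greater binding |

Expect the epithelial cells to appear richer in bound NADH, even if metabolism is identical. This prediction is borrowed from skin keratinocytes and needs testing here.

Keratin can hide in the slow component of a good fit, and its interference grows sharply from about 780 nm. Sweep both cultures from 725 to 810 nm, watching for an epithelial rise toward 1.5 ns. Make the comparison at 720–750 nm, and test for remaining keratin signal by silencing keratin 5 alongside a non-targeting control before interpreting the amplitudes.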